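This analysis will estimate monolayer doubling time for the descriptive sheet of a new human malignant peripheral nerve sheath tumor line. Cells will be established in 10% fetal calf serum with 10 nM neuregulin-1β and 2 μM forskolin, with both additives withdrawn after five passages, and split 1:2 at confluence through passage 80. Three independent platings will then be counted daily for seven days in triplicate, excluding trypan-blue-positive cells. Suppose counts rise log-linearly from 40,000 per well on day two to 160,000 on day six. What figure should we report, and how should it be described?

I'll take the arithmetic first. Going from 40,000 to 160,000 cells is a fourfold rise, or two doublings, and day two to day six is 96 hours. That gives 48 hours per doubling. Because the counts are log-linear over this interval, neither attachment lag nor crowding appears to be distorting the slope.

My main hesitation is the culture's history. Eighty 1:2 splits amount to roughly 80 population doublings, which is ample time for faster-dividing cells to take over, so an early culture might have grown at a different rate. Would that change what I report? It would matter if I were claiming to measure growth of the patient's tumor or the primary culture. But the sheet describes the established line, and any selection is part of what that line now is. Stating the passage deals with it. Senescence could push the other way, yet steady exponential growth after so many passages argues against a culture that is running down.

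I also wonder whether neuregulin and forskolin could be inflating the rate, since they stimulate Schwann-lineage cells. They were withdrawn about 75 passages before the measurement, though, so no meaningful carryover remains. The counts reflect growth in serum-containing medium without them.

I would report a population doubling time of approximately 48 hours, measured at passage 80 in monolayer culture with 10% fetal calf serum and no added neuregulin-1β or forskolin. I would add that it comes from trypan-blue-excluding cell counts during exponential growth on days two to six, in three independent platings counted in triplicate. The term population doubling time is the right one because the figure reflects the net result of division and cell loss, and individual cell cycles may be shorter.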